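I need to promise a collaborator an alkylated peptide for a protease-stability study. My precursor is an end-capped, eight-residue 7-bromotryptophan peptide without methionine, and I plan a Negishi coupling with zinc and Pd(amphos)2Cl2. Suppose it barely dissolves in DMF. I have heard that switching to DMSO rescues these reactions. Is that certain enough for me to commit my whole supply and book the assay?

No. The benefit is known in end-capped pentapeptides, so for eight residues DMSO is the first thing to try. Among those pentapeptides, poor solubility in DMF often goes with little product, whereas DMSO dissolves them and improves coupling when methionine is absent. Even then, debromination consumes some material.

Because your whole supply is at stake, start with three small reactions in anhydrous DMF, 3:2 DMF/DMSO and DMSO. Give each the same peptide concentration, 4.4 equivalents of activated zinc, 4.0 equivalents of iodide and 10 mol% catalyst. Degas the peptide solutions with argon, then stir the sealed reactions at 40 °C for the same period, between 24 and 48 hours.

Measure product, starting bromide and debrominated peptide separately. A vial with no bromide left may contain very little for your collaborator. If all three mainly debrominate, examine moisture, sequence and catalyst before spending more.

My working expectation is that a DMSO-containing vial will win. Scale up the solvent that gives most product, and book the assay on the amount that its product fraction supports.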